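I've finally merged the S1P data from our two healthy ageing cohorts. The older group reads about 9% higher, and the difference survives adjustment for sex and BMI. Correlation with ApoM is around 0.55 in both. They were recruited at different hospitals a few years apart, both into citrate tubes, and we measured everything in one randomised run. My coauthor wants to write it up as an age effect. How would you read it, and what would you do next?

I would read it as a cohort difference that might be due to age. Age is confounded with hospital, collection period and storage time, and adjusting for sex and BMI cannot separate them. The randomised run makes analytical bias unlikely. Your ApoM correlations argue against heavy platelet contamination, but do not exclude a uniform shift from handling.

My best bet is processing, since a longer delay or residual platelets can easily add 9%. Spinning citrate blood at 2,000 g or more for 20 minutes can also raise S1P slightly over a moderate spin that clears platelets, possibly by compressing red cells, though this may not hold in every lab. Get both protocols and compare time to centrifugation, spin force and duration, tube volumes and fill, and freeze-thaw history.

The quickest test uses data you already have. Plot S1P against age by cohort, then fit log S1P on age, cohort, sex and BMI. Within-cohort slopes large enough to account for the gap would support your coauthor, whereas a step between cohorts at overlapping ages would point to site. With narrow, separate age ranges, the result may simply be inconclusive.

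Then compare ApoM levels and haematocrit, and measure platelet factor 4 and free haemoglobin in perhaps 20 samples per cohort. Higher platelet or haemolysis markers in the older group would implicate handling. If the protocols differ, split fresh blood between them and compare S1P and platelet counts, even if those markers match.

If age holds up within cohorts, report that estimate as an association. Otherwise, write it up as a cohort difference with the replicated ApoM relationship, and test age in new samples from both age groups collected at one site.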